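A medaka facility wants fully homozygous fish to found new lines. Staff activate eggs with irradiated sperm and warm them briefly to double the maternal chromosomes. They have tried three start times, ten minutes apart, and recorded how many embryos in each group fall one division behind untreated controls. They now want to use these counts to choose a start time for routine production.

Consider what must happen for an egg to become a useful larva. It must stall cleanly, with probability S, then look normal, with conditional probability N, then inflate its swim bladder, with conditional probability B. Thus, at start time t,

Yield(t) = S(t) × N(t) × B(t).

Ranking by stalls assumes that N and B are constant. In zebrafish they are not. Early and late shocks both double the genome by blocking centrosome duplication, but tolerance peaks in a roughly two-minute gap between pronuclear fusion and first prophase. Samples ten minutes apart can miss such a peak, and interpolation cannot recover it.

It follows that the facility should locate stages first. Fix synchronized, unheated eggs every two minutes, and stain DNA, α-tubulin and γ-tubulin to find when fusion ends. Shock siblings at two-minute intervals around that point, retaining the existing times, across several clutches. Measure all three fractions, and confirm chromosome number and the absence of a paternal marker.

The zebrafish time, about 18 minutes at 28 °C, should not be copied. Whether medaka even share the tolerant stage is something this series must test.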